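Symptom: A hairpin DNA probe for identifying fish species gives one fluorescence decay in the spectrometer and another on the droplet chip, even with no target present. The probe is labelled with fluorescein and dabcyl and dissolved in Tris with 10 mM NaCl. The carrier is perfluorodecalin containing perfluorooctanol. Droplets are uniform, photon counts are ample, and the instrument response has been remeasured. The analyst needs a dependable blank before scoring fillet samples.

The usual response is to rule out the buffer because changing its salt does nothing in a cuvette. That test omits the oil–water interface. In these droplets, low salt can distort a hairpin's decay all the same.

Remedy: Bring every aqueous stream to 150 mM NaCl. Remeasure free and target-bound probe in both formats, comparing lifetimes and amplitudes. That concentration is only a starting point for a new probe, so increase it in both formats if a gap remains. Should that fail, try a better-passivating surfactant and repeat the check.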